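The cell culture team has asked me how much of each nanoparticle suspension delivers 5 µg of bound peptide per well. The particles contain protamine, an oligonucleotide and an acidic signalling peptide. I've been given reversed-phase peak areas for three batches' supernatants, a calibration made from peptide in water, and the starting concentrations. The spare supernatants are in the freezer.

Each volume is 5 µg divided by (applied minus free concentration), so everything depends on that calibration. Protamine-free standards can leave acidic peptide behind for the next injection, sometimes despite very high acetonitrile. I would then overestimate free peptide and overdose the cells.

Before calculating, I'll reassay the spare supernatants and fresh standards, all supplemented with 75 µg/mL protamine. That amount is only a lightly supported starting point. I need clear vials, separate peaks, and practically no peptide in a protamine-only injection after the highest standard. Then I'll send the volumes.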